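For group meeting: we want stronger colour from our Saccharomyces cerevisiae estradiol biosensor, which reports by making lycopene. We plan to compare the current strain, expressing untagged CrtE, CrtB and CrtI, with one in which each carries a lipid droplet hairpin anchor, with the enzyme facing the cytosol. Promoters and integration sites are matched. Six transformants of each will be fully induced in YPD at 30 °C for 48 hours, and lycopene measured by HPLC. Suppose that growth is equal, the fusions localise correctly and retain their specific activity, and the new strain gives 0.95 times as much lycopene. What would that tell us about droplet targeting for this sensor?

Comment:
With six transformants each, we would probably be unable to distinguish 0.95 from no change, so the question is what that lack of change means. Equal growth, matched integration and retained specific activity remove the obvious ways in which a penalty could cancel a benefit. But could the fusions be getting in each other's way? Droplet surface is finite, and correct localisation does not tell us how much of each enzyme finds room. CrtI acts on oily phytoene and has a clear reason to be there. CrtE and CrtB use charged substrates, so anchoring them might mainly take space from CrtI. Our two strains cannot distinguish that from targeting having no effect.

This is only a risk, as labs differ on whether anchoring several enzymes costs yield, so we need to check it in our own pathway. We would report that the triple fusion gives no improvement and that targeting remains open. We would then anchor one enzyme per strain, CrtI first, and judge the triple strain against the best single fusion as well as the parent.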